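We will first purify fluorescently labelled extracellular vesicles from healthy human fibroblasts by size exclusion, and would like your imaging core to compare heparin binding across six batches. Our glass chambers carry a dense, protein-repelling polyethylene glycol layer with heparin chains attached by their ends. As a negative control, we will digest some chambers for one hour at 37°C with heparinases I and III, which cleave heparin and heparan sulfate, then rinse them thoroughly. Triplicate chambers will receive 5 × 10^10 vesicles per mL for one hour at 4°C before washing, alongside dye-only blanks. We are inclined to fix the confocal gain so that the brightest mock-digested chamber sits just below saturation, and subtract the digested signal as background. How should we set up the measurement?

Subtracting the digested signal is valid if digestion removes heparin without otherwise changing how sticky the chamber is. Heparin is hydrated and strongly negative, so stripping it from bare glass or a cationic coating could uncover a surface that binds vesicles, making the control brighter than the sample. Here, however, the chains are attached by their ends to dense polyethylene glycol. Heparinases cleave sugar linkages and cannot attack that polymer, so digestion exposes a surface that still repels protein. The digested chambers should therefore be dim and fall within a range set by the brightest mock-digested chamber.

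Enzyme carryover could matter because fibroblast vesicles carry heparan sulfate of their own. However, the enzymes have little to adhere to, the chambers are thoroughly rinsed, and binding takes place at 4°C, where any remaining activity is slow. Short sugar stubs will remain at the tethers, but these generally bind proteins far more weakly than full chains. At worst, they should cause a slight oversubtraction that is unlikely to reorder the batches.

Free dye and dye aggregates could also mimic binding. Size exclusion removes the small molecules, and the dye-only blanks will reveal whether larger aggregates stick to the surface. Unbound vesicles are similarly unlikely to contribute. The stated concentration equals 0.05 vesicles per cubic micrometre, so an optical section one micrometre thick holds about five per hundred square micrometres before washing, and far fewer afterwards. That remainder is common to both kinds of chamber and cancels on subtraction.

The design is very likely sound, and the measurement can go ahead as planned. Fix the gain with the brightest mock-digested chamber just below saturation, and image every chamber at the glass surface with the same laser power, pinhole and offset. Average the fields within each chamber, subtract each batch's digested mean from its mock-digested mean, and compare the six batches using chambers as the replicates.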